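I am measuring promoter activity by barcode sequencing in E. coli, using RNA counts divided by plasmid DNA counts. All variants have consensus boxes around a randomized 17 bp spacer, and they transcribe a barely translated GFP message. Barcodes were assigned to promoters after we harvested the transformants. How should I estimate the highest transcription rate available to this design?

Dividing by DNA cannot correct for variants that never grew. Most may be missing despite minimal translation, leaving an artificially low maximum and spacers rich in weakening motifs. Whether your vector suffers this needs measuring. Reclone in replicate beside shortened-spacer and promoterless pools, keeping DNA amounts and competent cells equal. Calculate your colony yield as a fraction of each control's, and compare motif frequencies in the plasmid DNA reads. If yield falls beyond replicate scatter or composition shifts, report your highest ratio as the strongest recoverable, with the true limit unknown.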